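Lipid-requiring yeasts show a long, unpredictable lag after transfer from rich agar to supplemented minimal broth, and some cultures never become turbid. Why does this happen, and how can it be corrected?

The usual cause is that too few healthy cells reach a medium in which lipid is much harder to obtain. Colonies contain cells of mixed age, viability and lipid reserves, and they clump, so apparently equal inocula behave differently. Those cells must then adapt to minimal nutrients before their reserves run out.

The best general fix is a liquid preculture. Grow cells from a fresh plate in rich broth, such as modified Dixon for Malassezia, and harvest during active growth. Wash, pass once through the supplemented minimal medium, and inoculate at OD600 about 0.1, shaking at 30 to 32°C.

If the problem persists, consider these causes in order:

- The lipid may be unavailable. Saturated fatty acids precipitate readily, so heat them with detergent until clear and add to warm medium.
- The detergent may not suit the yeast. Fatty acids in Brij 58 sustain Saccharomyces fatty acid synthase mutants, but not M. furfur or M. pachydermatis once carried-over lipid runs out. Use 1% Tergitol NP-40 from the start for these two, and compare carriers for other species.
- The dose or type may be wrong. Free fatty acids can kill sparse cultures, so titrate from about 0.05 to 1 mM, use fresh stocks, and try palmitate and oleate together. If purity is unimportant, 0.5% each of Tween 40 and Tween 80 is a convenient starting point.
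- The base may be unsuitable. Yeast nitrogen base is acidic and poorly buffered, so buffer near pH 6 with 50 mM MES and try adding amino acids.
- Growth may be hidden. Cells can collect in clumps or a ring on the glass, so check microscopically before calling a clear culture negative.

To distinguish these quickly, split one preculture among rich broth, your minimal broth, minimal broth with Tweens, and rich broth with your supplement, each at two inoculum densities. Failure everywhere indicates poor viability, rescue by Tweens implicates lipid supply or the carrier, and inhibition in supplemented rich broth indicates toxicity. Growth only in the rich media points towards the base.

Heavy inocula carry enough lipid for several divisions, so include a lipid-free control and confirm growth by a second passage. For strains that never adapt, use agar or add 0.1% peptone, accepting a less defined medium.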